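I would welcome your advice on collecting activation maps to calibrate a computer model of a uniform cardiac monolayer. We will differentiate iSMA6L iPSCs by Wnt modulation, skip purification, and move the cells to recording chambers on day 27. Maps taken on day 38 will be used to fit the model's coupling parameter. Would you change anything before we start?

I would bring the transfer forward. Mixed m34Sk3 cultures replated from day 21 onwards become clustered and conduct slowly and irregularly, while those moved by day 18 conduct uniformly. Your line appears to do the same, though the support there is thinner. A day 27 transfer risks fitting your coupling parameter to a preparation defect.

Keep age-matched wells undissociated, and fit only maps showing continuous fronts and full capture at 60 and 100 beats per minute. Seed all chambers on day 16 and leave the cells there until day 38.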